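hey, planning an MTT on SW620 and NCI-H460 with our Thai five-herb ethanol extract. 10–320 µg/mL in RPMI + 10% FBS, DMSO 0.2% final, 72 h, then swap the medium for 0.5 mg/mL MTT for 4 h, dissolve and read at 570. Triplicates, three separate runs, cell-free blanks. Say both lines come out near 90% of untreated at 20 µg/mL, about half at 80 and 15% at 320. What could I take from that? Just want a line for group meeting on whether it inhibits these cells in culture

My first thought is whether the DMSO could be doing some of the work, since the comparison is with untreated cells. To explain this curve, it would have to remove half or more of the signal, and 0.2% is usually well tolerated by lines like these over 72 hours. Your numbers also put a limit on it. The solvent is the same at every dose, and the cells are still at 90% at 20 µg/mL, so it costs about 10% at most. It can't explain the further fall to 15%. Even if I blamed that whole 10% on DMSO, the midpoint would only move to roughly 90 to 100 µg/mL.

Next I wonder about the extract interfering with the readout, because plant extracts can be coloured and their polyphenols can reduce MTT directly. But you replace the medium before adding MTT and have cell-free blanks, which deals with most of that. Any leftover would tend to add absorbance and hide inhibition, so I can't see it creating this decline.

Then there is what MTT measures, which is the total reducing activity of the cells left in the well. Fewer cells and less active cells both lower it. An 85% drop after three days very probably reflects substantially fewer viable cells, but I couldn't tell killing from growth arrest, so I'd stick with the word "inhibits".

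So yes, I'd take those results as real inhibition in culture, with modest potency for a crude extract. For group meeting I'd say: "The five-herb ethanol extract inhibited SW620 and NCI-H460 cells dose-dependently, with an IC50 of about 80 µg/mL in both lines and about 85% inhibition at 320 µg/mL (72 h MTT, three independent runs)."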